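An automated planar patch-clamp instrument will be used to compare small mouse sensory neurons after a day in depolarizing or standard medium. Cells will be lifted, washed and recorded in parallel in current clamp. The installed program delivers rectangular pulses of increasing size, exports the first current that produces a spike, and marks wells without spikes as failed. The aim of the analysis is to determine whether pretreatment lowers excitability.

Every programmed stimulus rises abruptly, so it can beat sodium channel inactivation and conceal reduced excitability. Each well will therefore also receive 1 s ramps from −60 mV, in 10 pA increments to 1 nA, once pilot controls confirm that range on this instrument. Rectangular pulses will last 1 s and extend to four times rheobase, with spikes counted.

Ramp rheobase and the proportion responding will be the main endpoints. Wells that spike to pulses but never to ramps will be retained, censored at the ceiling, because automatic rejection would remove the most affected cells.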